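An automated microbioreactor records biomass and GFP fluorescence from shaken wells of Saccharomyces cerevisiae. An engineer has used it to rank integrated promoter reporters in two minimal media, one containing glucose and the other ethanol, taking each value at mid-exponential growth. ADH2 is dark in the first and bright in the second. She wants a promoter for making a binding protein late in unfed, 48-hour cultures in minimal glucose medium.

A well's fluorescence is the sum of medium background, cellular autofluorescence and all the mature GFP made and not yet degraded. It therefore reflects the culture's history. An ethanol well reports prolonged synthesis in adapted, growing cells. A glucose batch releases ADH2 only as sugar runs out, when protein synthesis may be restricted. Expression can then be lower by well over tenfold, whichever instrument reads it.

The comparison must therefore reproduce the production history. Run SSA1, HXT7, ADH2 and TEF1 reporters, matched for locus and terminator, for 48 hours in buffered production medium. Include GFP-free wells, and locate the shift by assaying glucose and ethanol in spare wells.

Subtracting medium blanks and dividing fluorescence by biomass, within the linear range, gives N. Then 100 × (N / Nref − 1) gives the percentage above GFP-free wells at each time.

Select for low early and high late values. Expect HXT7 to crest near one day and SSA1 near two, making SSA1 the starting choice. That expectation has little replication, so verify leakage, growth and binding-protein titre with the best two.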